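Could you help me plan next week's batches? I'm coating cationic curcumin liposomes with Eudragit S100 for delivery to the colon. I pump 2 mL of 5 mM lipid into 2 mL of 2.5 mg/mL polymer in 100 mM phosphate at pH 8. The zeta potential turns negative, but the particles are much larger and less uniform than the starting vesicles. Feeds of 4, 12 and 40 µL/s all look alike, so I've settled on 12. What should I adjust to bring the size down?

Even your fastest feed takes 50 seconds, since time is volume divided by rate. That probably lets the first vesicles turn negative and bind positive ones still entering. Your three settings could simply be aggregating equally, so reopen the rate question first.

Measure the uncoated size and polydispersity index (PDI). Keeping your recipe, make replicate batches at 12 µL/s, at 250 µL/s (eight seconds) and with one quick injection. Always add liposomes to polymer, stirring at 1000 rpm, and continue for 30 minutes on ice.

Take whichever reproducibly gives size and PDI closest to baseline, and inspect it by electron microscopy. Negative zeta potential only confirms adsorption. Dismiss rate only if the quickest addition also fails to help. Support for fast addition comes from one bench formulation, so your comparison must establish the benefit.

If clumps remain, try faster stirring, more dilute liposomes or more highly charged vesicles. Separately, test S100 both below and above 2.5 mg/mL. Too little causes aggregation, but extra polymer does not always help.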